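Seeing little difference between mirror gazing and a nature video, a hasty reader might decide that mirrors hardly induce feelings of detachment. But watching the video alone in low light induces some too, possibly through passive absorption. An effect looks small when you measure it from a starting line that has crept forward.

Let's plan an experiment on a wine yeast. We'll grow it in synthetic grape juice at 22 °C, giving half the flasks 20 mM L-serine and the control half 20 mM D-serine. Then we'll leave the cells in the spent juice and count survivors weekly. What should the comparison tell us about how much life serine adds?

Once again, our control is an experience in its own right, and anything it contributes comes off our estimate. For the video, read D-serine; for detachment, read survival. If it helps the cells, we'll credit L-serine with too little.

And it can help. In one laboratory yeast, D-serine gives intermediate lifespans at 10–30 mM and no gain at 5 mM. It can't stand in for L-serine as a nutrient, and its action is unexplained. With another strain in another medium, that is only a warning, since even L-serine's effect can change direction.

So keep some flasks unsupplemented, and run both isomers at 5, 10 and 20 mM. At each dose, ask whether D-serine departs from the unsupplemented curve, and measure the life that L-serine adds from that curve too.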